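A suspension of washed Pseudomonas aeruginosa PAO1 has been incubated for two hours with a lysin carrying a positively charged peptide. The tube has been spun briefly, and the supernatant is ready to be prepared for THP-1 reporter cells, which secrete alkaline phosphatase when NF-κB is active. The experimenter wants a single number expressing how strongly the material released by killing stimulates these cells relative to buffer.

Start with what killing leaves in the tube. Lipopolysaccharide, DNA and wall fragments carry negative charges, so a cationic lysin may gather them into aggregates.

Let S be the activity above baseline that can pass a 0.22 µm membrane, and let A be the activity that cannot. In the assay's linear range, unfiltered supernatant gives a fold activation of U = 1 + S + A. Routine filter sterilization leaves F = 1 + S. If nearly everything belongs to A, then F approaches 1, and a stimulatory sample looks inert.

The number wanted is therefore U, which means sterility must come from the killing itself. Choose a dose that leaves no survivors, neutralize the lysin in a 100 µL aliquot, and plate it. Require no colonies after at least a night at 37°C. Assay the unfiltered supernatant alongside a matched filtrate, dividing each signal by the buffer signal.

Subtraction gives A = U − F, so the share lost is (U − F)/(U − 1), provided U clearly exceeds 1. Aggregation is a proposed explanation with little evidence behind it, but this pairing measures your own loss whatever its cause.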